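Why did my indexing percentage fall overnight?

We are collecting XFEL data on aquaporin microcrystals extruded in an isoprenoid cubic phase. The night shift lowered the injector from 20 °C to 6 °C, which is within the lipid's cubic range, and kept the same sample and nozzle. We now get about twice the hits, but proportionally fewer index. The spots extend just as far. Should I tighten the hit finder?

First count indexed frames per recorded frame, because you may be ahead. Cooling can stiffen the lipid so that it emerges thicker and bunches up under the pulses, putting several crystals into some shots. Calculate −(1 − H)ln(1 − H)/H from your hit fraction H to estimate the share of hits with one crystal. Suspect false hits or damage if indexing falls far below that. This effect is not widely tested, so compare beam-on stream widths and inspect failed frames. If you see overlaps, use multi-lattice indexing and keep your thresholds.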